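When does a unique identifier stop being unique? The final exons of the triadin gene seem to identify its long messenger RNA. In mouse heart, however, an internal promoter makes a separate RNA containing those same exons. PCR across them counts both, while a control tissue with that promoter silent reveals nothing wrong. An identifier's exclusiveness depends on where it is used.

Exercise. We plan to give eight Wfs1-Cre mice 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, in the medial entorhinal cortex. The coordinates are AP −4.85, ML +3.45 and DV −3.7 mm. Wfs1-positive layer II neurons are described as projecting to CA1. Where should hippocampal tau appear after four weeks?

Solution. Answering "CA1" would rest an anatomical prediction on a single marker. A marker that picks out one population in one place can be shared by a second population elsewhere.

Wfs1 corresponds to the final exons, dorsal entorhinal cortex to the reassuring control tissue, and this more ventral site to the heart. The counterpart of the extra RNA may be Wfs1-positive stellate cells projecting to the dentate gyrus, although that is unproven. Anyone expecting CA1 alone could misread dentate tau as a failure of Cre specificity.

The analogy cannot supply the destination, which has to be known: with this driver, it depends on depth. At DV −3.7, expect dentate tau with weaker CA1 labelling. For CA1-selective spread, inject at −3.3. Map each injection blind to the hippocampal result, and keep dorsal and ventral placements separate. For each mouse, subtract the density of tau-positive somata in the dentate from that in CA1. Predict a positive difference dorsally and, more tentatively, a negative one at the planned depth.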